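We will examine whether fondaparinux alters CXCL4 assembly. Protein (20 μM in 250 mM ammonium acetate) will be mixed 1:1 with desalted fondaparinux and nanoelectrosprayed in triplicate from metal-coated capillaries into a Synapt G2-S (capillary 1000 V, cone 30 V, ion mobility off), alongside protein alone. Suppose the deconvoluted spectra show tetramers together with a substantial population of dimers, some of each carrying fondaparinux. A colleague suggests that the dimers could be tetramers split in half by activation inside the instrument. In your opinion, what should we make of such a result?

The most reasonable reading is that CXCL4 exists as both dimers and tetramers in the sprayed solution, and that both can bind fondaparinux. Splitting inside the instrument is an unlikely explanation for a substantial dimer population.

The colleague's suggestion requires enough activation to break the tetramer, and requires it to break into equal halves. A 1000 V capillary and 30 V cone are gentle native conditions, and with ion mobility off there is no heating from injection into the mobility cell. Moreover, collisionally activated tetramers usually unfold and eject one highly charged monomer, leaving a charge-depleted trimer. Some assemblies with a weak interface between dimers can split evenly, but this is the less usual route, and there is little here to drive it. Excess activation would be expected to show itself through monomers and trimers, which are not the species described.

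Dimers also have an ordinary explanation in solution. CXCL4 assembles reversibly from monomers through dimers to tetramers, so a mixture at micromolar concentrations is unsurprising.

Whether fondaparinux alters assembly is then answered by comparison with protein alone at the same final concentration and settings. Sum the free and ligand-bound signals for each oligomer and compare the tetramer-to-dimer ratio across the triplicates, treating it as a relative measure. A reproducible increase would indicate that fondaparinux favours tetramers, a decrease that it favours dimers, and an unchanged ratio that it binds without detectably shifting the balance.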